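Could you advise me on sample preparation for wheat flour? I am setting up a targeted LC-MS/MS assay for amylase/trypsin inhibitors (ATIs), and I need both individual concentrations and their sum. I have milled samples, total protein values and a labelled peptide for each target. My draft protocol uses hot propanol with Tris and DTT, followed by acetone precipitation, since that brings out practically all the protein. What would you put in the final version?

I would replace the extraction with plain ammonium bicarbonate, which will probably give you a larger ATI sum. These salt-soluble proteins are such a small share of the total that excellent bulk yield says little about them. Your draft risks low values for 0.19, 0.53 and WASI, while the CM types should come out much the same. Labelled peptides cannot correct those losses.

1. Shake 50 mg flour in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Centrifuge, and repeat on the pellet.
2. Dry the combined liquid under vacuum, then dissolve it in equal parts pH 8.5 Tris and 1-propanol.
3. Add your labelled peptides, reduce, alkylate, dry and leave overnight with trypsin.
4. Multiply each ATI's nanomoles in the entire extract by its mass in kDa. Divide by milligrams of flour for mg/g, then sum.

Not every laboratory sees this advantage, and bicarbonate may itself leave some ATI behind. Before finalising, test both protocols on replicate portions of typical samples, watching 0.19 and 0.53 most closely.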